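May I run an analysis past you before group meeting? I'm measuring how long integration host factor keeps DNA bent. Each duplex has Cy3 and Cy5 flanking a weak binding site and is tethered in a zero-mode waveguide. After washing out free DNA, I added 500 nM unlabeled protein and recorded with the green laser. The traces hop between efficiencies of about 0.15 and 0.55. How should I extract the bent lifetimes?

A rushed answer might reject your efficiency traces just because they come from waveguides full of protein, and that would discard a perfectly good readout. The worry applies when the protein carries the acceptor. Molecules stuck to the surface then brighten the acceptor channel without dimming the donor, and the ratio reports binding that never happened. Your protein is unlabeled and both dyes are on the DNA, so protein on the walls adds no acceptor fluorescence.

Go ahead with the standard analysis. Subtract background, correct bleed-through, and keep wells containing a single duplex. Trim stretches where either dye blinks or bleaches. Calculate E = A/(A + D), where A and D are the acceptor and donor intensities, and put the cutoff midway between your states, at about 0.35. Each uninterrupted run above it is one bent dwell.

View the assignments over the raw channels to confirm that transitions show opposing steps. Then fit the dwell distribution, treating dwells interrupted by bleaching or the end of the recording as incomplete.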